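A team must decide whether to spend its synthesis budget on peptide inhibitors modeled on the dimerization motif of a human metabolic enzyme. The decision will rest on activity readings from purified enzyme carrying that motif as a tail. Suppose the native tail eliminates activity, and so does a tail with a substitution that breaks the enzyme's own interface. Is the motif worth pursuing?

1. Most people would first compare the two tails and cancel the project because both inhibit. Why is that premature?

It treats the mutant tail as necessarily harmless. In caspase-9, F404D disrupts dimerization, but the tethered F404D motif still silences the full-length uncleavable enzyme on Apaf-1 apoptosomes. That block is nevertheless sequence-dependent, since a scrambled tail permits normal activity on purified apoptosomes. Cancelling on such evidence could throw away a useful lead.

2. What should the team measure before deciding?

They should shuffle the native motif, retaining its composition and linker. The caspase behavior may not extend to their enzyme, and a new scramble needs validation. They should therefore assay it alongside unfused and native-tail enzyme, matching concentration, protein form, activator and buffer to their working assay.

3. Which outcome supports spending the money?

The scramble should be as active as unfused enzyme while the native tail inhibits. That shows that the block depends on sequence. The team should hold the order until this comparison is done, and proceed to test peptides if it passes.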